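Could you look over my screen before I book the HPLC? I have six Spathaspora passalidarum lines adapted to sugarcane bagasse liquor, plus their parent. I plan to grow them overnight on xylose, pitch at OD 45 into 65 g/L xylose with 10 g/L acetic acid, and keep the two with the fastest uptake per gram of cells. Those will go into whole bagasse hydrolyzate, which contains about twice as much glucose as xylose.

Add a glucose-grown inoculum for every line and the parent, harvested while glucose remains and washed without sugar. In your hydrolyzate, cells must start using xylose after glucose, under acid stress. Adaptation may have improved that switch, and growing them on xylose skips it, so you could discard your best line. Measure uptake from the moment of pitching so that lag counts, and rank against the parent separately for each preculture. A reversal is only a possibility in your species, but if the lists disagree, choose from the glucose-grown one.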